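At 55% of its water holding capacity, artificial soil suits breeding earthworms. A natural loam at that percentage can be far too dry, because its fine pores hold water where worms cannot get it. The rule promises more available water than there is.

Mice tested alone often bury about half the marbles offered, leaving room to detect a drug that reduces burying. Nursing mothers with their pups bury almost none, so an experiment planned around the usual baseline can make an effective drug look useless.

Both figures describe a particular class of cases, though they get used as constants. Users of our scanner should keep them in mind for requests like this.

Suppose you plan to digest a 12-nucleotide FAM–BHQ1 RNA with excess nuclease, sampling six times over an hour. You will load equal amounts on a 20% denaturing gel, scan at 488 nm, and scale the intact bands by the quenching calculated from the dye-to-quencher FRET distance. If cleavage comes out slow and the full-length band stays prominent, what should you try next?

Here too a rule is leaving its home conditions, and will make the new ones seem more familiar than they are. The distance calculation assumes a working quencher, as the other rules assume artificial soil or a mouse without pups. Any lost quenching is counted as extra substrate, making a good enzyme seem sluggish. You can move a mother away from her litter, but bands must be read in the gel, so, as with soil, measure the new material.

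BHQ1 can lose most of its effect during denaturing PAGE, probably through chemical modification, leaving intact probe over half as bright as product. Before ordering fresh enzyme or probe, run equimolar uncut and fully cut standards. Divide the cut signal by the uncut signal to obtain f, then reanalyse your product and substrate bands as P/(P + f × S). The denominator should hold steady over the hour. If it rises, f is too small; if it falls, f is too large or material is being lost.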